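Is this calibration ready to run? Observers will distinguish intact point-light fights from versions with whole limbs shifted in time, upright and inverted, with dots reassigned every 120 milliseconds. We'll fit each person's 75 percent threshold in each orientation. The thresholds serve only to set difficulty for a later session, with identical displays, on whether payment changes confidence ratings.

Best answer: People will ask about tracking single dots, but your short lifetimes already discourage that.

What caught my eye was a foil that keeps the target's natural parts. When both options carry whatever a manipulation spoils, the choice between them can remain just as easy. That is probably why whole-limb shifts give about equal upright and inverted thresholds, whereas desynchronizing joints within limbs gives a roughly twofold cost. It misleads anyone who takes the missing cost to mean missing biological motion perception.

You draw no such inference, though. Your thresholds may well come out equal, but each will still be the scrambling level at which that person gets three trials in four correct on those displays, and that is all your payment experiment needs. Keep the whole-limb shifts, run the staircases as planned, and carry the fitted values into the later session.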